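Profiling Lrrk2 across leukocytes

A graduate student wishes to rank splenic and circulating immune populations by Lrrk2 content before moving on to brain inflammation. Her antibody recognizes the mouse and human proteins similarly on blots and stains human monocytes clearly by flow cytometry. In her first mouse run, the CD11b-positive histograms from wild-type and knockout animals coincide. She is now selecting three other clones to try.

Similar binding across species, together with successful human staining, points toward scarce antigen. Mouse macrophages grown in culture contain roughly 80 percent less LRRK2 than human ones, so new clones may fail too.

She should obtain BAC transgenics (JAX 012466), in which the native promoter drives unmutated mouse Lrrk2 to human-like levels. Each population's signal is then its transgenic median minus that of knockouts stained alongside, reported as overexpression. Because validation is limited, she should also run nontransgenic littermates. Separation in transgenics alone shows that endogenous protein lies below her detection limit.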